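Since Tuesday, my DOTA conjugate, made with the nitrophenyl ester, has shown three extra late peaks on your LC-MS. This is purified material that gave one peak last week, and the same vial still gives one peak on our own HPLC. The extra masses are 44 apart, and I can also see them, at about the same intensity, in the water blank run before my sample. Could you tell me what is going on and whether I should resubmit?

This is almost certainly polyethylene glycol (PEG) or a PEG-based detergent in our LC-MS, and your conjugate is fine. A spacing of 44 is the PEG repeat, and equal intensity in the preceding blank means that the peaks are not coming from your vial. The single peak on your own HPLC fits with that, although PEG itself is nearly invisible by UV. Your nitrophenyl ester chemistry is not the cause.

You don't need to repurify or remake anything. If the main peak has the expected mass and is clear of the extra peaks, you can use the existing result for identity. Resubmit only if you need a clean trace for a report or publication, and wait until we have a clean blank.

At our end, these are the sources to check, likeliest first:

- A solvent, additive or bottle changed around Tuesday may be contaminated. We would replace the mobile phases using fresh LC-MS solvents and glassware that has never seen detergent. If the peaks grow after a longer equilibration, the aqueous phase is the source.
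- An earlier sample may have left PEG or detergent in the injector or column. A gradient without an injection helps distinguish these, since peaks that disappear point to the injection side. The fix is fresh needle wash and a thorough high-organic flush, with the column outlet sent to waste.
- Shared vials, caps or diluent could have contaminated both the blank and your sample. Fresh water in a vial from another batch will show this.

If the peaks survive all that, we would change the guard and column, then clean the lines.

In the meantime, keep your material frozen and save the blank alongside your result, since it documents that the peaks are background. If you need the data urgently, send me the run name and expected mass so I can provide an extracted ion chromatogram and a background-subtracted spectrum, and use your own HPLC trace for purity.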